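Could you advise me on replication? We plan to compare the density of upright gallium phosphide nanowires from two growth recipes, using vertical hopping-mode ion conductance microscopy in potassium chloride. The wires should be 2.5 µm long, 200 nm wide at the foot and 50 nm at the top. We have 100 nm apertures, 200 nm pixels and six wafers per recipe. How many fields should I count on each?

Before choosing a number, consider how little of each wire faces the approaching probe. Wherever detection requires a minimum response, an unfavourably oriented object may be skipped every time, and replication cannot average that away.

Sharp silicon needles can disappear in vertical scans, probably because their sides barely reduce the current before the pipette reaches the floor. That evidence is limited, and for your material it is only a suspicion. However, your walls are under 2° from vertical, with tops smaller than the aperture. I would expect undercounting, and a recipe producing bent wires could falsely appear denser.

First establish whether upright wires register at all. Take a region counted by electron microscopy and scan it vertically. Then rescan with the pipette and hopping axis 33° above the wafer, using hops exceeding 4.6 µm. Rotate the sample to inspect the shadows, each nearly 4 µm long. If orientation is the problem, tilting should recover missing wires. Use whichever approach reproduces the known count without damage, and calculate your replicates from its field-to-field variance.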